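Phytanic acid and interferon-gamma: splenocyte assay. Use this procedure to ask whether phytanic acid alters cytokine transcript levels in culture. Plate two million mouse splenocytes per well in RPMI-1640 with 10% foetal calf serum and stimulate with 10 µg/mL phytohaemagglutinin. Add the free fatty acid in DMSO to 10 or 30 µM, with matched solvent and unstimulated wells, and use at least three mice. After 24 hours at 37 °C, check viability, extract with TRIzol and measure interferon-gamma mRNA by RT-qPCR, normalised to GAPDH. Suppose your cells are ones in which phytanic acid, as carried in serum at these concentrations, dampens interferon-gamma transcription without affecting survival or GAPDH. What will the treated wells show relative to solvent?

My first question is whether the cells will meet phytanic acid in the form specified. In serum it is mostly carried on proteins, whereas here it is added as free acid in DMSO. A large unbound concentration could disturb membranes or produce effects that the carried form would not.

But the acid enters medium containing 10% foetal calf serum, which supplies roughly 30–40 µM albumin. Each albumin molecule has several strong fatty acid binding sites, and 10 or 30 µM phytanic acid adds only about 0.3 to one molecule per albumin. Even allowing for fatty acids already present, there is spare capacity. Binding is fast compared with a 24-hour culture, so after mixing the cells will see predominantly albumin-bound phytanic acid. The unbound fraction may be somewhat higher than in whole serum, which could shift the size of the response, but a qualitatively different exposure would require something closer to saturating the albumin. These doses are well short of that, so I see no need to complex the acid beforehand.

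I also wonder whether a transcriptional effect could be missed at 24 hours. Phytohaemagglutinin should still be sustaining interferon-gamma expression above the unstimulated level, and the message turns over quickly enough for reduced transcription to lower its abundance. With survival and GAPDH unaffected, and DMSO matched, neither cell loss nor normalisation should hide or imitate that fall.

I therefore expect the treated wells to show less interferon-gamma mRNA relative to GAPDH than the stimulated solvent wells, with similar viability. The interferon-gamma Ct will be higher while GAPDH stays about the same, giving a relative expression below one when each mouse is compared with its own solvent control. The reduction will probably be greater at 30 µM than at 10 µM, although its size cannot be predicted from these facts.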